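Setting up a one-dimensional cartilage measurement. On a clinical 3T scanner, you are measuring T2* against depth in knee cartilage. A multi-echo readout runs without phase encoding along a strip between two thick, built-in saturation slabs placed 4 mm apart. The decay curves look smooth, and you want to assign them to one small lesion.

Soft slab edges can leave a strip far wider than its gap, mixing healthy cartilage into your curves. Scanners differ, so measure the width on phase-encoded images with unchanged timing. Start at or just above +4 mm and close the gap stepwise, comparing centre signal with an unsaturated image. Proceed into overlap only while enough remains, because narrowing also suppresses the lesion's signal. Keep the narrowest usable setting. If it still exceeds the lesion, use thin, sharp inner bands backed by thick outer ones, then measure again.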